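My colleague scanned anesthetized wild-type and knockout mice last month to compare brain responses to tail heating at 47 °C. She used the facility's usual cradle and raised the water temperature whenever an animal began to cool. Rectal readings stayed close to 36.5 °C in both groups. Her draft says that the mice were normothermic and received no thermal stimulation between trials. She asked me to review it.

Her records support normothermia, but they cannot support the claim about the intervals between trials. Each increase in water temperature pushed more heat through the small area touching the cradle. With this design, that skin can sit at 44–47 °C, above nociceptor threshold, even though the back is around 35 °C. Such input might suppress tail responses, perhaps unequally between genotypes, although its influence on fMRI has not been established.

I recommend restoring her cradle, coil and water settings and checking both genotypes in the bore at stable core temperature. She should use thin optical probes calibrated at field, starting at the skin directly over the pipes. Mid-trunk, front, back, scalp and air readings should be listed individually beside the actual tail stimulus.

Contact above about 39 °C would justify moving future scans to a grid in a chamber near 36 °C, keeping core and both trunk surfaces within about 0.5 °C of target.

If she cannot remeasure, the draft should say that skin temperature is unknown and acknowledge possible confounding, since comparable cradles produce ventral hot spots of 40–47 °C, with conventional models hottest.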